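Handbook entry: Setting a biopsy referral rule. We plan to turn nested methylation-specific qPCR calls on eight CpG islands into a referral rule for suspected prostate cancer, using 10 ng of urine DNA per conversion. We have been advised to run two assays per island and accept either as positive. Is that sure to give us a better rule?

No. The gain usually exceeds the loss for an individual island, but the benefit to a whole panel is unmeasured. Build the rule as follows.

1. Give each island a forward-strand and a reverse-strand assay on different regions, with outer primers under 200 bp apart. In low-input urine, such assays often detect different patients, so one alone misses cancers that its partner finds.
2. Call the island positive when either amplifies, and keep the stronger signal. This adds a few to about 25 percentage points of sensitivity over the better assay alone.
3. Allow for extra positives among biopsy-negative men. An island loses up to about 20 points of specificity, usually much less.
4. Score each man from zero to eight, counting every island once. Counting assays would give one island two votes.
5. Tabulate specificity at each score using the combined calls, because a cutoff chosen for single assays ignores the added positives. Set referral at the lowest score that meets your target specificity.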